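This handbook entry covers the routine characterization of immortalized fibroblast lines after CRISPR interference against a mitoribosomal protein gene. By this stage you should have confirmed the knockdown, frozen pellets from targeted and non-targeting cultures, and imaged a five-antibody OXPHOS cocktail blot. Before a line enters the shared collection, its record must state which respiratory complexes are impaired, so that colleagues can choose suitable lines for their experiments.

1. Enter complex IV as undetermined if you have only a normal MT-CO2 band. Although mitoribosomes make this protein, it can persist despite deficiency, making a combined defect resemble isolated complex I loss.
2. Probe nuclear-encoded COX4 on a second membrane, because it migrates near NDUFB8. Never normalize to it, since it may fall.
3. Assay complex IV activity, because evidence on either marker's sensitivity is limited. Record below-range activity as deficient.
4. Record "unaffected" only with normal activity and several normal subunits, since any single band can mislead.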